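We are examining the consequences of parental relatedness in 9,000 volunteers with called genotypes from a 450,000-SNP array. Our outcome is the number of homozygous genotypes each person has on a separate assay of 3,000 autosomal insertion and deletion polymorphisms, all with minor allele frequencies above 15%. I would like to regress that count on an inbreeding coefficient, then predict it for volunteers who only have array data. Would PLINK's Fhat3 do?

Yes, it would. For traits driven by rare recessive alleles, incidental homozygosity at common SNPs dilutes the Fhat3 slope, and the fraction of the genome in homozygous runs above 1.5 Mb is preferable. Every variant in your outcome is common, though, and common-variant homozygosity is exactly what Fhat3 tracks.

Calculate it with `--ibc` within each ancestry, regress the count on it and ten principal components, and apply the fitted equation. Reports differ on how well inbreeding estimators perform, so verify your predictions in assayed volunteers withheld from the fit.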